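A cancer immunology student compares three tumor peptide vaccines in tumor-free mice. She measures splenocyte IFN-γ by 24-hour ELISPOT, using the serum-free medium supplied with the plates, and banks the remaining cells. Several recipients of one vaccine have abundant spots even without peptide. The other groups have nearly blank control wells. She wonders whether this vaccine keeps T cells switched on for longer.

**1. Do the blank controls in other groups show that the medium is inert?**

No. They show only that those animals' cells ignore it. Serum-free products may contain albumin or other proteins, and a single vaccine can prime cells that react to an ingredient, sometimes in only some recipients. This looks just like lasting activation.

**2. What should she run next?**

She should divide thawed cells from every mouse between the supplied medium and base RPMI containing glutamine, nonessential amino acids, pyruvate and antibiotics, but no added protein. In each, she should culture 400,000 cells per well for up to 24 hours with no peptide, irrelevant peptide or vaccine peptide at 20 µg/mL. Repeating the supplied medium keeps freezing from explaining a difference.

**3. How should she read the outcome?**

If background recurs only in the supplied medium and vaccine-peptide spots minus no-peptide spots are preserved in RPMI, she should adopt RPMI throughout. Losing both signals calls for viability and positive-control checks. Background in both media is compatible with lasting activation but does not prove it.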